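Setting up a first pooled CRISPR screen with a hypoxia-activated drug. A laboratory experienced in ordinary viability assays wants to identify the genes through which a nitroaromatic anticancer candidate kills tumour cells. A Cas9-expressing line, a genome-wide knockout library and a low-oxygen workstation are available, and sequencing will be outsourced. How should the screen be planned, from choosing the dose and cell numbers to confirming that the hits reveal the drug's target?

Run a resistance screen with four arms: drug and vehicle, each in hypoxia and normoxia. Expect the strongest hits to include activating reductases such as POR, so plan from the outset to distinguish activation from the target.

First confirm Cas9 activity, ideally above 80% in a reporter assay. Measure dose responses in air and at about 0.1% oxygen, pre-equilibrating medium and plastic for at least a day because both carry oxygen. Pilot exposures of 4 to 24 hours followed by recovery in air, using the actual screening vessels and density. Choose a dose killing 70 to 80%. Add an arm at 20 to 30% killing if sensitising knockouts matter, as they will if DNA damage is suspected.

Transduce at an MOI near 0.3 and maintain 500 cells per guide. For 80,000 guides, that means infecting about 150 million cells and keeping 40 million per arm, in two or preferably three replicates. Select, allow seven to ten days for editing, and freeze a baseline pellet. Give two or three treatment rounds over two to three weeks, banking pellets after each in case selection becomes too harsh.

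Preserve coverage through PCR by amplifying about 260 µg of genomic DNA per sample, more for aneuploid lines. Agree primers with the provider and request 500 reads per guide. Compare drug with its oxygen-matched vehicle in MAGeCK, checking that essential genes dropped out relative to baseline.

Validate 10 to 20 hits with two fresh guides and cDNA rescue. Then measure drug reduction by LC-MS and test the released effector, if available. Knockouts resisting only the prodrug implicate uptake or activation, while those resisting both act downstream. A target claim needs direct engagement, such as a thermal shift or chemoproteomics, and ideally a resistant mutant. Essential targets can be missed by knockout, making CRISPRi the fallback. If sensitisers cluster in DNA repair, the target may be DNA itself, which comet assays or adduct measurements can test.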